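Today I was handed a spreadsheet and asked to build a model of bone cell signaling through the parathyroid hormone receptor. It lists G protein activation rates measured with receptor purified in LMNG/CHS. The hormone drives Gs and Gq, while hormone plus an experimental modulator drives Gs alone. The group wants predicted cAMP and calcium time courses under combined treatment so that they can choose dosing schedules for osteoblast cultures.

The entry that will dominate my calcium predictions is that zero for Gq. If I copy it in, I am assuming that it holds in a membrane. Yet detergent can cost a receptor one partner under a single ligand condition, even with CHS present and every other rate looking sensible. No amount of fitting to this spreadsheet would reveal that.

Before fixing the parameter, I will ask for the same protein to be assayed in 12% bicelles, with DMPC and CHAPSO at 2.8:1. I need Gs and Gq with no ligand, hormone, modulator and both, at saturation and at a temperature where the receptor is stable. Each response should be tested against unliganded bicelles by Dunnett's method. I also want IP1 and cAMP from cells receiving the combination.

If Gq reappears, that branch stays in the model. If it is absent in lipid and cells, zero is defensible. There is too little precedent to guess, so meanwhile I will simulate both cases and mark any schedule that depends on the difference as provisional.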